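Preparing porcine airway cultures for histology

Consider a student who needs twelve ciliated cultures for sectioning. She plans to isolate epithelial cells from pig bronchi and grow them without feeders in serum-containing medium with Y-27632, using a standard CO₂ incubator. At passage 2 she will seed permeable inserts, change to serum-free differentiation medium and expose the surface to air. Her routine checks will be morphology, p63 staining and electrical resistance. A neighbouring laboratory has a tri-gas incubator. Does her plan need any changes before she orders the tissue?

The thing to check is how long the cells will be expanded. Pig airway cells kept feeder-free with Y-27632 at ambient oxygen can lose the ability to sustain differentiated cultures by about passage 30, although they still look healthy in the flask. Work of that length calls for expansion at 2% O₂ from isolation. This student will differentiate at passage 2, where ambient expansion works well, so the ordinary procedure applies.

1. Coat the culture vessels with collagen I at 10 µg/cm².
2. Plate the isolate in cFAD medium, which is 75:25 DMEM:F12 with 10% fetal bovine serum and the cFAD supplements. Add Y-27632 to 10 µM.
3. Incubate at 37 °C in 5% CO₂ at ambient oxygen. Feed every two to three days, and split the cells before they become crowded.
4. Confirm epithelial morphology and p63 staining, and freeze spare cells as early as possible.
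5. At passage 2, seed coated inserts and keep them submerged until they are confluent. Set aside a cell-free insert as a resistance blank.
6. Change to a serum-free differentiation medium such as PneumaCult ALI, keeping 10 µM Y-27632 present. Remove the liquid above the cells and feed from below, still at ambient oxygen.
7. Follow attachment and resistance for 21 days. For each reading, briefly add warm medium to the upper chamber, subtract the blank, and multiply by the membrane area.
8. Fix and section the cultures, then stain for cilia and mucins. These show that differentiation has occurred, which growth and p63 alone cannot do.

The spare vials allow her to repeat the work at a similarly low passage without keeping a flask going for months. For these twelve cultures she has no need of the neighbour's equipment, and she should go ahead in the standard incubator as planned.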